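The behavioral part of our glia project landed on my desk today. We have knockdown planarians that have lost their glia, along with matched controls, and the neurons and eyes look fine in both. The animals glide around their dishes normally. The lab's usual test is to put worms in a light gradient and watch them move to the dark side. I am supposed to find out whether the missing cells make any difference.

I should think about when a worm would need its glia. If they clear neurotransmitters and waste, a quiet animal might manage a short trip without them. That explanation is unproven, but the practical point stands: depleted worms can look nearly normal when rested and then lag or fail after long stimulation. Our usual test could give me a falsely reassuring answer, and I cannot count on a quick buzz of the dish to supply the load.

So I need a before-and-after design. I will begin with a five-minute baseline, releasing worms at the center with stray light blocked. Then both groups will spend 20 unbroken minutes on the orbital shaker at 50 to 100 rpm, with an LED shining directly on them from 25 to 30 centimeters. Dishes and volumes of planarian water must match, and I will watch for warming. I should try this on spare controls first and turn it down if they struggle afterward.

The second run has to follow immediately. Dark acclimation might let the effect fade, so I will skip it and offset the batches to keep transfers equally quick. Some worms will get both runs without stimulation, as a check on retesting itself.

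I will log positions each minute, with darker positions scoring higher, and nonarrivals will stay in the data. The number I care about is (knockdown after − knockdown before) − (control after − control before), estimated with allowance for repeated measures and batches. If it is convincingly below zero, the challenge has exposed a deficit. I will also run Bonferroni-corrected one-sample t-tests against the midpoint, leaving out the starting frame.

Finally, I will use speed and heading to see whether movement or steering suffered, and verify that the glia really were gone. The evidence behind this design is thin, so I want to repeat it with fresh animals. Even then, the knockdown might be acting through other tissues.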